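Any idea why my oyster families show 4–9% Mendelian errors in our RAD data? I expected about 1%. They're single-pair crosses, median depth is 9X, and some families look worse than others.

Most likely, heterozygotes are being called as homozygotes, through a combination of low depth and null alleles. Rates like yours are common in lightly filtered oyster RAD data. I'd check these causes in order:

- Low depth is the easiest to test. A median of 9X leaves many calls resting on three to five reads, and one miscalled parent creates errors throughout its family. Remove PCR duplicates if your protocol allows it, then require about 20 reads in parents, 10 in offspring and genotype quality of 30.

- Null alleles arise because oysters are so polymorphic that restriction sites are often mutated. A carrier parent looks homozygous at about half the usual depth, and up to half its offspring appear to inherit nothing from it. Drop those loci family by family, or model the null as a third allele.

- Stray larvae, stray gametes or sample swaps are common in hatcheries and could explain your worst families. Test each offspring against all the broodstock, then reassign or remove those that don't fit.

- Collapsed paralogues give loci with excess depth and heterozygosity. Remove those above about twice the median depth or with consistently skewed allele ratios.

To tell these apart, run PLINK's --mendel report at minimum depths of 5, 10, 15 and 20, and look at errors per individual and per locus. Errors that fade as the cutoff rises are sampling dropout, while those that persist at particular loci suggest nulls or paralogues. A few bad offspring suggest strays or contaminated DNA, and a whole family that stays bad at high depth suggests a wrong parent.

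If filtering leaves too few markers, resequence the parents to 30X or more first, since that helps every comparison. For linkage mapping, Lep-MAP3 works from genotype likelihoods and will let you keep more of the shallow data. Go easy on filtering for segregation distortion, because oyster families often have real distortion from early mortality, and it doesn't cause Mendelian errors.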